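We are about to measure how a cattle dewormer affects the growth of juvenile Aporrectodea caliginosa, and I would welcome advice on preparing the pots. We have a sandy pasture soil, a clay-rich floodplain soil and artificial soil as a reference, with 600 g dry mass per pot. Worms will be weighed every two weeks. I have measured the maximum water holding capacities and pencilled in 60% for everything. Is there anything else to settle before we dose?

Change the watering first. Although 40–60% works for artificial soil, your floodplain soil could be around −1,600 hPa at 60%, and its worms might stop growing without any drug. Give all three the same matric potential.

Pack triplicate cores like your pots, record dry bulk density, and saturate them. Measure water retention from 1 to at least 320 hPa of suction with a suction table and pressure plate, then fit a van Genuchten curve for each soil. Your target is the reference soil's potential at 55% of capacity, roughly −40 hPa, or pF 1.6.

Read off each volumetric content θ there and calculate w = θ × water density/dry bulk density. Each pot needs 600 × (w − existing gravimetric content) grams of water, counting the dosing solution. Expect the field soils to reach 65–80% of capacity. Mix in the drug before the final watering to avoid compaction.

Check spare pots with a tensiometer after two days. This target is not an established optimum for your species, so compare untreated growth as well.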